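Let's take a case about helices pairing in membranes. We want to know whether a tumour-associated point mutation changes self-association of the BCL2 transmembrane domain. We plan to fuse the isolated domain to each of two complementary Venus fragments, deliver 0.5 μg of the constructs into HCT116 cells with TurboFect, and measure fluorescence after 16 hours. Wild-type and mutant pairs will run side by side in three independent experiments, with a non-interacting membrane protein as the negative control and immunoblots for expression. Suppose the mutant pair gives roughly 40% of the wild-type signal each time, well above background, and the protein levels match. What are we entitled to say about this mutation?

Venus fluorescence appears when the attached helices bring the two fragments together long enough to assemble. A lower signal could reflect less protein or less productive pairing. The matched immunoblots make the first explanation unlikely, and the signal well above the negative control indicates that the mutant retains some association.

One concern is that HCT116 cells contribute their own lipids and BCL2-family proteins, which could compete for the helices or influence their packing. However, both versions encounter the same host, so general effects largely cancel. To create the whole difference, a host component would have to discriminate strongly between them and divert a substantial fraction of an overexpressed protein. Nothing here points to that. Another cell line might give a different percentage, but there is no particular reason to expect a different direction.

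A second possibility is that the mutation changes membrane insertion or organelle distribution, which total protein levels would not reveal. A loss of 60% would require a substantial redistribution. That deserves attention if the substitution introduces a charge into the hydrophobic core or removes a flanking targeting residue, but it is not the default expectation for a point mutant that accumulates normally. Imaging or fractionation would help distinguish it from a direct change at the contact surface.

The supported conclusion is that the mutation reduces, without abolishing, self-association of the isolated BCL2 transmembrane domain in these cells, giving about 40% of the wild-type complementation signal at matched expression. Weaker helix pairing is the likeliest explanation. Because Venus assembly is essentially irreversible, the result does not mean that affinity falls exactly 2.5-fold. Effects on full-length BCL2, apoptosis or tumour growth remain separate questions.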